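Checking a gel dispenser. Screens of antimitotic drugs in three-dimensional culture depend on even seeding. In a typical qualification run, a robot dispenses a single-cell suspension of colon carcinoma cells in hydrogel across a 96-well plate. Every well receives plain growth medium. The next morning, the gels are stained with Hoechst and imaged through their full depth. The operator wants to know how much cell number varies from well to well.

Count the stained nuclei, taking each as one cell, and divide the standard deviation of the well counts by their mean. Check a few stacks by eye for merged or dim nuclei. Counting from a whole-cell stain becomes necessary when a treatment fragments nuclei or removes their signal, because affected cells are then counted repeatedly or overlooked, even with a dead-cell dye present. This plate has received only growth medium, so that source of error is absent and nuclear counts are a sound measure of seeding uniformity.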